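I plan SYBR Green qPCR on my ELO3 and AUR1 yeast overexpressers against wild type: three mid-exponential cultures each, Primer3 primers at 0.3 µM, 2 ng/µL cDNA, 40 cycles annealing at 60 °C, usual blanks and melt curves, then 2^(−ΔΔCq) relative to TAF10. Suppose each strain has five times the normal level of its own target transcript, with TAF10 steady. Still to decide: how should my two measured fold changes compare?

Each fold change compares an amplicon with the same amplicon in wild type. Differences between ELO3 and AUR1 in baseline abundance, product length, dye signal and reverse transcription yield therefore cancel within each ratio. TAF10 corrects for input, and with equal cDNA loading and steady expression its Cq should barely move, so its own efficiency matters little.

Target efficiency does not cancel completely, because the calculation assumes doubling and the two primer pairs may fall short by different amounts. However, the error compounds only over the cycles separating overexpresser from wild type, not over all 40. A fivefold difference spans about 2.3 cycles at perfect efficiency. At 95% efficiency it would read as about 5.3-fold, at 90% as 5.7-fold, and at 80% as 6.7-fold. For one target to appear twice as elevated as the other, its efficiency would have to fall to roughly 60% while the other remained perfect. That is unlikely for ordinary short Primer3 amplicons with clean melt curves. Typical efficiencies of 90 to 100% would separate the results by no more than about 15%, and a dilution series would allow even that to be corrected.

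The strains may also differ from wild type in target gene copy number, so carried-over DNA would not cancel exactly. With a low-copy construct and reasonably clean RNA, transcripts from these expressed genes should greatly outnumber residual DNA templates, making the effect small. A high-copy plasmid would make a no-reverse-transcriptase check more important, but nothing stated suggests unequal contamination between the two overexpressers.

The two measured fold changes should be about equal, each close to fivefold, with ΔΔCq near −2.3 to −2.5. Values of roughly 4 to 6.5 would fit ordinary measurement scatter and slight efficiency bias, so a small gap between them should not be read as stronger overexpression of either gene.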